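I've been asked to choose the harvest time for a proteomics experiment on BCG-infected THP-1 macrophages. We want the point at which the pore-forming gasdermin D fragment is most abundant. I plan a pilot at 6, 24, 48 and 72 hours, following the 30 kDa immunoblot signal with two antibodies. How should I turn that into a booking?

The whole schedule would hang on one position in a gel. When related molecules run together, I see their sum and attribute it to the one I had in mind. Plasmid counters get caught this way: a circle opened by a nuclease lands on a linear plasmid of similar size, and two are taken for one.

Here the hidden companion would be another piece of gasdermin D. It would raise my estimates, and if it accumulated on a different schedule, it could move the apparent maximum to the wrong day. I can't predict its timing.

I do know that mycobacteria-infected THP-1 cells can give two bands at 30–32 kDa, with only the upper matching the pore-forming fragment. The evidence is limited, but two different antibodies see both, so agreement between mine won't help.

I'll therefore put a reference on each pilot gel, made from differentiated THP-1 cells given 100 ng/mL LPS for four hours and 20 µM nigericin for 30 minutes. I'll use 12% Bis-Tris gels and brief exposures, mixing reference with sample if alignment is doubtful. Then I'll plot only the co-migrating band over actin, and book the harvest for its maximum.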